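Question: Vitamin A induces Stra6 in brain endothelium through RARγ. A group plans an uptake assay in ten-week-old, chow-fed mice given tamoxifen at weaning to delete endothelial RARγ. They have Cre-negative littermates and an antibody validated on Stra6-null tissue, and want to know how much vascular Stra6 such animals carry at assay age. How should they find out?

Model answer: Antibody specificity is the usual concern, but the null tissue settles it.

The inducer is present before its receptor is removed, and biological states often endure beyond their causes. Chow-induced Stra6 does remain for weeks after deletion, probably as previously made protein. This misleads anyone who reads the remainder as receptor-independent induction, a question that requires withholding vitamin A until after deletion.

This group, however, asks only how much is there. Leftover protein belongs in that answer just as new protein does, and a different diet would describe different animals.

They should keep the chow, give both genotypes tamoxifen at weaning, and perfuse at ten weeks. They should then report the percentage of CD31-positive vessel length positive for Stra6, scoring strong and weak staining separately.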